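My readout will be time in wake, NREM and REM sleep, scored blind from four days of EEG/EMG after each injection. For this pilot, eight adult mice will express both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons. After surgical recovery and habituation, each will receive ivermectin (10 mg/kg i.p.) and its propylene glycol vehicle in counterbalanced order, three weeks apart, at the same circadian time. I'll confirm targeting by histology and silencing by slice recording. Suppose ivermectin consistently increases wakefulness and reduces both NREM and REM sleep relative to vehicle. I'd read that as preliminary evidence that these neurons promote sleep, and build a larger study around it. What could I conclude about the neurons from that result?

If these neurons promote sleep, silencing them should give more wake and less NREM and REM after ivermectin than after vehicle. What else could give me that pattern?

Injection stress, propylene glycol and circadian time are matched, and scoring is blind. Ivermectin lingers for days, but three weeks is a long washout, and carryover would tend to shrink the difference in mice given the drug first. Histology will address whether I hit the right cells.

That leaves the drug itself. Every mouse expresses GluCl, so every time I silence the neurons I also expose the whole animal to 10 mg/kg ivermectin. It acts on native GABA-A, glycine, nicotinic and P2X4 receptors. P-glycoprotein limits brain entry, but my experiment depends on some getting in, and peripheral discomfort could also keep a mouse awake. Could I argue that a GABAergic drug would sedate, making extra wakefulness specific? Not safely, because enhancing inhibition can disinhibit arousal circuits, and I can't predict the net effect of several targets over four days.

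Would my other checks expose this? Slice recording would show that the neurons can be silenced, whether or not that causes the waking. Consistency across eight mice and a slow recovery would fit a direct drug effect equally well. Even for a pilot, that matters, since I could build the larger study around an effect that needs no GluCl at all.

So I could conclude that ivermectin increases wakefulness in these mice, but I couldn't yet attribute that to dopamine neurons. I'll add mice with the same surgery and a reporter-only construct, and run them through the same ivermectin and vehicle crossover. I'll build the larger study only if the ivermectin-minus-vehicle change is clearly greater in the GluCl mice.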